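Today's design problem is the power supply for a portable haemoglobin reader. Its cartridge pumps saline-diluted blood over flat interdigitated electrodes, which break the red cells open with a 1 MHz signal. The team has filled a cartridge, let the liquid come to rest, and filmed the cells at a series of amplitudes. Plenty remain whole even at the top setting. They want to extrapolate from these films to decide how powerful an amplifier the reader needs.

Don't size anything from those films. In saline at this frequency, negative dielectrophoresis pushes resting cells onto the electrode centres, where the field is weak. They survive there at voltages that would destroy them if flow dragged them across the edges. You could buy an oversized amplifier and cook your sample.

So run the pump. Start high, wait several transit times, and check that cells enter but neither leave nor pile up. Step down until survivors emerge, staying well below 50 °C. Repeat at several speeds, and size the amplifier from the lowest clearing voltage at your operating speed.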